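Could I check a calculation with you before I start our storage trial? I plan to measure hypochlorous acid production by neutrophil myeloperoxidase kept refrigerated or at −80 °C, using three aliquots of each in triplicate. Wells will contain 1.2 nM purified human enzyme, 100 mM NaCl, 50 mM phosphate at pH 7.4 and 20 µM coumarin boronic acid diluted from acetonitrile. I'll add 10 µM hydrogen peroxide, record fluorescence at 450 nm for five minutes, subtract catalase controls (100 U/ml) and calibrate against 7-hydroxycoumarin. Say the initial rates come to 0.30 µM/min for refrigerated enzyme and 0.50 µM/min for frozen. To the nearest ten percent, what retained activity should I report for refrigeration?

The straightforward calculation is 0.30 divided by 0.50, or 60% retained. What could shift it is that hydrogen peroxide also oxidises boronates directly. Catalase removes the peroxide altogether, so subtracting that control would leave any direct oxidation counted as enzyme activity.

How much would that contribute? Peroxide reacts with coumarin boronic acid at roughly 1.5 M⁻¹ s⁻¹, thousands of times more slowly than hypochlorous acid does. Multiplying by 20 µM probe and 10 µM peroxide gives about 3 × 10⁻¹⁰ M/s, or roughly 0.02 µM/min. That is around 4% of your frozen rate and 6% of your refrigerated rate, and it will only fall as the enzyme consumes peroxide.

Both sets of wells start with the same background, which nudges the ratio slightly upwards. Taking it out gives 0.28 divided by 0.48, or about 58%. To pull the result below 55% and change your rounding, the background would have to exceed about 0.055 µM/min, roughly three times the estimate.

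So the simple calculation holds. Report that the refrigerated enzyme retained about 60% of the activity of enzyme stored at −80 °C.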